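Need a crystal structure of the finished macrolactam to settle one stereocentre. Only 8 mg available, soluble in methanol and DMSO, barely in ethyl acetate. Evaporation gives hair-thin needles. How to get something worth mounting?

Try vapour diffusion, which usually gives thicker crystals than evaporation.

1. Dissolve 2 mg in minimal methanol, filter, and split between three tiny vials.
2. Stand these in closed jars containing ethyl acetate, diethyl ether or water, and leave undisturbed for a week.
3. If needles return, seed a barely saturated solution with one fragment, or change solvent by diffusing water into DMSO solution.

Failed methanol trials can be dried and reused. Keep crystals in their mother liquor, since solvates can crumble on drying.

Show your crystallographer the existing needles too. A copper microfocus source may manage 10 to 20 µm thickness, while thinner ones suit a synchrotron or electron diffraction. If another stereocentre is known, you only need relative configuration, so modest data will do.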